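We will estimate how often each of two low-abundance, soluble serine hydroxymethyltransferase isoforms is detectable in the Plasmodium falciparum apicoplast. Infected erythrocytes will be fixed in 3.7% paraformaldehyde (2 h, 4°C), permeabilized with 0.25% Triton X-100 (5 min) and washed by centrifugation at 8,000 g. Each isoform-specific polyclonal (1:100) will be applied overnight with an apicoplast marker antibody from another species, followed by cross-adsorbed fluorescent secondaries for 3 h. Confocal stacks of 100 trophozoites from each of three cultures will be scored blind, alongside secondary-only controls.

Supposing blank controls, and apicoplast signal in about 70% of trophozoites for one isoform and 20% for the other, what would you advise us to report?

Report that one isoform was detectable in the apicoplast in about 70% of trophozoites and the other in about 20%, giving the three culture values and their spread.

Fixation or antibody trapping that lit up the apicoplast regardless of target would affect both stains similarly. These samples share the same processing, yet one is negative in 80% of cells, so such an artefact cannot explain the 70%. Fixing before adding detergent also limits protein movement, while blank controls, cross-adsorbed secondaries and blind scoring support the counts. Keep the word “detectable”, because the antibodies may differ in sensitivity and a negative cell may contain protein below the detection limit.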